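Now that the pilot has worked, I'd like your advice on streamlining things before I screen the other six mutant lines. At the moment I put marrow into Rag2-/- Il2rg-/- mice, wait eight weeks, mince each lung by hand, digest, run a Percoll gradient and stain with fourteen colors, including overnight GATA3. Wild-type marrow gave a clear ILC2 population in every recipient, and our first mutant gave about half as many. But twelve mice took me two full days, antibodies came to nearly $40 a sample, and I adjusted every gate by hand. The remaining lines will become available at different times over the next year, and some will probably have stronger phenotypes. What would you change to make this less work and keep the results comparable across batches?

The biggest saving would come from freezing marrow as lines become available and transplanting in two or three cohorts. Include littermate controls, plus an aliquot from one frozen wild-type pool in every cohort to track drift. Confirm first that thawed marrow engrafts well, and keep the hosts and eight-week endpoint.

Cut the panel to viability, CD45, a single lineage channel, CD90, CD127, ST2 and CD25. You can test this today by regating your pilot files without GATA3. If counts agree in both genotypes, reserve GATA3 for confirming hits, where losing a surface marker could mimic losing cells. Titrate the antibodies and buy single lots for the year.

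Require both ST2 and CD25, since these hosts can retain a few CD127+ lung cells, some GATA3-high, that lack both and could hide a complete block. This background isn't seen everywhere, so check two conditioned, untransplanted hosts per cohort. Credit cells lacking these markers to a mutant only with a donor label or genotyping.

Replace hand mincing with a gentleMACS if you can borrow one, and replace Percoll with red cell lysis, straining and counting beads. Compare both methods on split lungs from three or four ordinary B6 mice before committing. If debris is troublesome, use one spin through 40% Percoll. With plate staining, twelve mice should fit into a day.

Use bead-standardized cytometer settings and one gating template, adjusted only on each batch's reference control. Analyze log ILC2 counts with batch as a factor, checking blood B cells for engraftment. Keep five or six recipients per genotype, from several donors, since you can't predict which phenotypes will be strong, and use the pilot's variance to confirm that number.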